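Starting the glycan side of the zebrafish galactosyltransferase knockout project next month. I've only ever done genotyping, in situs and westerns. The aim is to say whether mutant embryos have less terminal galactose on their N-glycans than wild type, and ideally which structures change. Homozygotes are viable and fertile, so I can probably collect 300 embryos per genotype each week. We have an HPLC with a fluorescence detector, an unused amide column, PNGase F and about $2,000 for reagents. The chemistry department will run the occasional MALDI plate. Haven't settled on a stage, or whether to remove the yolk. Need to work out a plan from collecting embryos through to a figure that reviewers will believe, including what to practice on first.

I would compare HILIC profiles with and without beta-galactosidase, backed by MS. Zebrafish antennae can end in Galβ1-4Gal, which resists bovine testis galactosidase and blocks alpha1-3,4 fucosidase, so digests alone could miss or even reverse your phenotype.

1. Practice on IgG, then spare wild types, until replicates agree within about 10%.
2. Choose a stage when your in situs show expression, and deyolk, since yolk glycans can swamp the embryo's own. Use homozygous mothers to exclude maternal enzyme.
3. Collect four or five independent pools of 100 per genotype, processing genotypes together.
4. Denature, release with PNGase F, label with 2-AB and clean up by HILIC extraction.
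5. Run untreated, galactosidase, sialidase and double digests, with a dextran ladder and IgG control. Add almond fucosidase if peaks resist, since fucose can block cleavage. Streptococcus pneumoniae galactosidase may remove the cap, but test it on a known Galβ1-4Gal glycan, which IgG lacks.
6. Get MALDI compositions for changed and resistant peaks. Extra hexoses suggest caps, so request MS/MS on those.

Show overlaid traces and the galactosidase-sensitive percentage for each pool, with resistant peaks separately as unresolved, ideally with a rescue or second allele. Buy enzymes first, as they will dominate your budget.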